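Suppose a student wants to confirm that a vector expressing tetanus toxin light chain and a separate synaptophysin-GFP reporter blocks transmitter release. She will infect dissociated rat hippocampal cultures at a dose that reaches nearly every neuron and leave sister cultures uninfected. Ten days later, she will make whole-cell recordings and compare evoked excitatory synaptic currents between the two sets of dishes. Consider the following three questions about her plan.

Question 1. When does this kind of vector make it difficult to identify active controls?

Answer. The difficulty comes when expression is sparse and individual terminals are called active because they have no GFP. In dissociated rat hippocampal cultures, many terminals that lack intact VAMP2, the toxin's target, also lack visible reporter. A control group drawn from unlabeled neighbors is therefore not guaranteed to be active, and any silenced members reduce the apparent effect of silencing.

Question 2. Does that difficulty affect her recordings?

Answer. It does not, because she never classifies a terminal by its fluorescence. Her groups are whole dishes, either heavily infected or uninfected. The control dishes receive no toxin, and the currents in the treated dishes reflect release from the stimulated inputs whether or not those inputs are visibly green. A terminal with neither VAMP2 nor GFP cannot be put in the wrong group, whatever the reason for its missing signals.

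Question 3. How should she carry out and interpret the experiment?

Answer. She should first assign sister dishes to the two conditions and maintain them identically. At the planned age, she should alternate between conditions, using the same solutions, holding potential and stimulation settings, with inhibitory currents blocked. She should apply the same criteria for cell health and access resistance throughout, so that a poor recording is not mistaken for a silent input.

Next, she should average several evoked responses for each cell and then average the cells within each condition and preparation. The fractional block is one minus the mean infected amplitude divided by the mean uninfected amplitude. She should repeat this in independent preparations and report the estimate with its uncertainty.

A large, consistent loss of evoked current in healthy infected cultures is sound evidence that the vector blocks release. She should run the comparison as designed.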